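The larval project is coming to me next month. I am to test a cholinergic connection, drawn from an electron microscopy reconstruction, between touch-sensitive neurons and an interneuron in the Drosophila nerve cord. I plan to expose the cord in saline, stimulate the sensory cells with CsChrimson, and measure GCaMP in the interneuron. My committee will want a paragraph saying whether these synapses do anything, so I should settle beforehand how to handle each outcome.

Above all, I must repeat any silent recording with inhibition blocked. That means 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, followed by stimulation in the same solution, with a further test at 300 µM picrotoxin. Saline alone misses the LC10a-to-aDN pathway in adult males because inhibition covers the response, and the precaution is cheap enough to try in larvae.

I'll follow the same dendrites at the contact before and after, keeping axons separate. Since picrotoxin can stir up spontaneous events, I'll believe only stimulus-timed signals missing from both vehicle-treated larvae and drug-treated larvae grown without retinal.

If such a signal appears, I can safely write, "Disinhibition revealed a functional pathway." Writing "The response is monosynaptic" or "GABA-A receptors on this interneuron suppress it" would overreach. If nothing appears, I'll check stimulation in a known target and write "inconclusive," since "nonfunctional" would claim too much.

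A clear saline response would need no drugs, but I'll order both now so they are at the rig on the first day.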